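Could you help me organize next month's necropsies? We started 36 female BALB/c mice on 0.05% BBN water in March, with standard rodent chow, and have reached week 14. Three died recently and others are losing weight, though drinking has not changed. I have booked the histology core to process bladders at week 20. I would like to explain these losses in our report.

Suspect invasive urothelial carcinoma of the ureter or renal pelvis first. In mice like yours, expect it in some 85–90% of those evaluable at 17–20 weeks, with bladder cancer in under a fifth, so your booking would miss the likely killer. Further early deaths are probable, so harvest near week 17, or sooner for welfare. Submit both kidneys and complete ureters with every bladder, casualties included. Leave the chow unchanged, as diet can redirect tumors. Support for this explanation is limited, so report it only where histology shows invasion and drinking remained normal.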